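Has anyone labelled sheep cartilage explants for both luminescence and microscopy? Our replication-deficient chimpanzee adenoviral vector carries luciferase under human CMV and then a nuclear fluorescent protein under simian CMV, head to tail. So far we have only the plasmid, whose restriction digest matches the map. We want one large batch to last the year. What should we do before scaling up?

Swap one CMV promoter for an unrelated one, such as EF1α, keeping the two polyadenylation signals different. The human and simian versions share only about 61% of their bases, yet they can recombine during amplification and strip luciferase from nearly every genome within three passages. Your cartilage would still fluoresce, and a plasmid digest cannot predict the loss.

This fix has been tested only narrowly, in another backbone. Repeat your digest on DNA from the final purified virus, alongside the plasmid, watching for extra bands or a disproportionately faint luciferase fragment.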